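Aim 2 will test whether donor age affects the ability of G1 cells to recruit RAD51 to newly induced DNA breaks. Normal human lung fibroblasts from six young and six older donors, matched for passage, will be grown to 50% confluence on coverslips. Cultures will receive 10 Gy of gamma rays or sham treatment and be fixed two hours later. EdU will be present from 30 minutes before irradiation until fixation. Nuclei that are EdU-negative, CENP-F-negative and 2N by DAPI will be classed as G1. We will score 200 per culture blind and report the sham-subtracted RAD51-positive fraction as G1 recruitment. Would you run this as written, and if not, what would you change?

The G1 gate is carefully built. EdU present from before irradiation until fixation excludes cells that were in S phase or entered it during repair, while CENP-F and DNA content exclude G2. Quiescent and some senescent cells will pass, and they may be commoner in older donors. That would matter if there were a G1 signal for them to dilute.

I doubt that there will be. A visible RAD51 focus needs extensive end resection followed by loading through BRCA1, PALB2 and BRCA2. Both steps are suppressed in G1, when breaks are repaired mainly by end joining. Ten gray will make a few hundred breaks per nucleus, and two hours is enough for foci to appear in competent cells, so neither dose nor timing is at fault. None of this establishes that the scored cells were in G1 when irradiated. The markers describe them two hours later. A cell damaged in late G2 or mitosis has already finished replication, so if it divides, its daughters can pass all three criteria while carrying breaks made before division. The assay could then return a signal without any response to breaks made in G1. That signal would track proliferation and be diluted by noncycling cells, readily imitating an age effect.

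Whether enough cells get past the checkpoint at 10 Gy cannot be settled by argument. What is known comes from limited experimental evidence in fibroblasts, where apparent G1 foci can arise within two hours and tend to vanish if mitosis is prevented. Comparing blocked and unblocked coverslips would reveal this, and would also show whether there is any true response to compare between ages.

I would not run this as written, given the risk of counting damaged daughters. Add matched sham and irradiated cultures held in 50 ng/mL nocodazole from one hour before irradiation until fixation, and credit only the persisting signal to G1. Confirm that S/G2 cells still form foci in the drug.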